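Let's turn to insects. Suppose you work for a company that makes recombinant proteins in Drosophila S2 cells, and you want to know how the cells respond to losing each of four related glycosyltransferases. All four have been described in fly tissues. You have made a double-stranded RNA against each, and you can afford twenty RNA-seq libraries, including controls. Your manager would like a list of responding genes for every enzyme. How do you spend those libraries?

A knockdown profile can tell you about an enzyme only if the cells were making it. And a cultured line may lack something that is widespread in the animal. Human HepG2 cells have almost no mRNA for the common chromatin enzyme NSD1, about one percent of TBP at best, even though knockout phenotypes have been published there. That discrepancy is unresolved. Knock down such a gene and you'll probably still get a list, made of off-target effects and noise. So hold off on five equal groups.

First, open two independent RNA-seq datasets from untreated S2 cells. Divide each target's value by the total for protein-coding genes and multiply by a million. Compare that with a modestly expressed reference, such as fly Tbp. Below one part per million, be suspicious, though that is only a rough guide. Ignore percentile ranks, because beating a crowd of zeros is easy.

Second, and this is the step that decides things, test the cells in your own incubator. Run RT-qPCR, and westerns where antibodies exist, beside material known to express the gene. Leave reverse transcriptase out of one reaction. Read the raw Cts, since a large percentage drop near background means very little. If the RNA is low but a protein of the right size vanishes on knockdown, keep that target.

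Third, redistribute. Should just two enzymes pass, you can run five replicates of the control, each single and the double, with equal total double-stranded RNA. Study the missing enzymes in cells that have them, or add them back beside catalytically inactive versions.

Fourth, rethink what you expect. With fewer relatives to cover for it, a remaining enzyme may matter more here than in a fly. Treat that as a hypothesis.

Finally, before sequencing, show that each target really dropped, and assay the modification it makes. Then confirm your important genes by rescue or with a second, non-overlapping RNA.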